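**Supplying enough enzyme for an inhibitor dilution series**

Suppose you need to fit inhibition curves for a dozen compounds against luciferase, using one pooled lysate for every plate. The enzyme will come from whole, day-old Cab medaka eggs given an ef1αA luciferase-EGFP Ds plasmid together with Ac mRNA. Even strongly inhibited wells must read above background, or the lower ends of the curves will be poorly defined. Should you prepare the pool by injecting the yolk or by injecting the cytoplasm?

Prepare it by injecting the yolk. The standard cytoplasmic route leaves you with less than a third of the luciferase activity per unit of lysate protein, which means fewer wells or less room above background for your curves. Survival is nearer 70% than 80% with the yolk, a small loss beside that gain.

**Procedure.** Combine the ef1αA plasmid (10 ng/µL final) with Ac mRNA (100 ng/µL final). Place 2–4 nL in the yolk of each one-cell egg, incubate at 28°C, and lyse the entire fluorescent eggs a day after fertilization.

**If the signal is still weak.** Confirm the promoter, because a β-actin plasmid does not benefit from this route. Do not take a dish full of fluorescent eggs as reassurance, since poor producers usually fluoresce too.

**Before committing compounds.** Split a few clutches into yolk-injected, cytoplasm-injected and uninjected sets, matching the injected volumes. Subtract the uninjected background and divide total activity by the number originally injected. Use the higher-yielding site for the pool, and use its yield to work out how many eggs your plates require.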